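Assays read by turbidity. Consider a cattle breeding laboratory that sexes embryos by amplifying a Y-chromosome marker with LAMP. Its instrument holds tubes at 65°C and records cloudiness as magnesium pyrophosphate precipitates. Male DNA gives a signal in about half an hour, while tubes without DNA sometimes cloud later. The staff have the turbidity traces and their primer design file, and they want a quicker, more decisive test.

Most people would first order several more primer sets under the default design rules. All would then have F1c and B1c segments of 20-22 nt, melting near 65°C, leaving a useful variable unexplored. These stem-forming parts of FIP and BIP often work faster or with less background at 12-17 nt. The probable reason they still function is that each folds back onto its own strand, making it more stable than a two-strand calculation predicts. Shorter primers may also have fewer unwanted interactions. These effects concern amplification itself, whichever instrument watches it.

1. Retain the existing F2, B2, outer primers and loop primers.

2. Shorten both stems at their 5′ ends. Altering just one may leave more background.

3. Compute a nearest-neighbor Tm for each stem in isolation. Keep most candidates above about 45°C, giving AT-rich stems extra bases. Expect calculators to disagree by several degrees.

4. Prepare four pairs, near 17 nt and 57°C, 15-16 nt and 52°C, 14 nt and 47°C, and 12 nt and 40°C. Some sets become clean only around the last level, but going down to 10 nt tends to slow amplification. A conventional pair is optional.

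5. Examine the full FIP and BIP rigorously for dimers, as they are the longest and most abundant primers.

6. Follow replicate positives and no-template tubes for 90 minutes. Classify each pair by its worst blank, in descending order of merit: minimal signal, weak endpoint signal, amplification after 45 minutes, or amplification earlier.

7. Select the fastest member of the best class. Test all four, because neighboring lengths predict each other poorly. If none is clean, choose another site.

8. Verify with about 20 negatives and a dilution series in biopsy lysate. On a gel, genuine product forms a ladder, while spurious product usually smears.

These ranges rest on limited evidence and may shift with enzyme or temperature, so screen under the intended working conditions.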